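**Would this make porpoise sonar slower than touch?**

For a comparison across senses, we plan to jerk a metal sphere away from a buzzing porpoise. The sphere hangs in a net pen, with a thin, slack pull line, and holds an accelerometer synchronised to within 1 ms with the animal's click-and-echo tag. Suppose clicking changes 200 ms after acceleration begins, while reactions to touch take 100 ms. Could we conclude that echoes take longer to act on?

**Best answer**

Most people would query the two clocks, but a millisecond of mismatch can't explain that gap.

I'd ask where the stimulus is being measured. A sensor at the source can register activity before anything changes at the receiver, and that wait then gets counted as reaction time.

Your pull will first tighten the line and turn the sphere. The accelerometer feels this, but a turning sphere returns almost the same echo, so the porpoise probably notices nothing. This stage can last about 100 ms, which is the entire difference you would be attributing to its nervous system.

So that conclusion wouldn't follow. Take time zero from the porpoise's own echoes. Bandpass the tag audio at 100–250 kHz, take the Hilbert envelope, and plot the segment after each click as a column of an echogram. Keep trials where the sphere's trace makes a sharp V, and start timing at the apex, where range stops falling and starts rising. The apex comes a little after the sphere starts travelling, so if responses fall at or before it, also report latency from the first slope change. Use the accelerometer to say how hard each pull was.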